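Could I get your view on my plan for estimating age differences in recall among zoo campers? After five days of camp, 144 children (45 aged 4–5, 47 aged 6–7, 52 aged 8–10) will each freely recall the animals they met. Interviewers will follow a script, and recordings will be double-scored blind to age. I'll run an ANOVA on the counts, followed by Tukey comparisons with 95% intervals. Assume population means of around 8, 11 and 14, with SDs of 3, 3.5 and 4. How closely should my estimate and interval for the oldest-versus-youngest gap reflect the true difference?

ANOVA estimates each group's mean directly, then pools the within-group variances into one error term, which Tukey uses for every comparison. The estimated gap is therefore just the difference between two sample means and is unbiased whatever the spreads are. Only the interval depends on the pooling.

Your SDs do rise with age, so I should check whether pooling distorts that interval. It causes trouble mainly when variances differ a lot and group sizes are also lopsided. Here the largest variance is about 1.8 times the smallest, and the groups are nearly equal. Using the separate SDs, the standard error of the oldest-versus-youngest gap is the square root of 9/45 plus 16/52, or about 0.71. The pooled SD is about 3.55, which gives 0.72. That difference is too small to affect anything.

So your estimate should track the true gap of 6 animals well, landing within about 0.7 of it in two-thirds of studies and within about 1.4 in 95% of them. With a Tukey multiplier of about 2.37, the interval will extend roughly 1.7 either side, so an estimate of 6 would come with limits near 4.3 and 7.7. Because Tukey protects all three comparisons together, this particular interval will contain the true gap about 98% of the time, and it is virtually certain to exclude zero. I'd run the analysis as you've planned it.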